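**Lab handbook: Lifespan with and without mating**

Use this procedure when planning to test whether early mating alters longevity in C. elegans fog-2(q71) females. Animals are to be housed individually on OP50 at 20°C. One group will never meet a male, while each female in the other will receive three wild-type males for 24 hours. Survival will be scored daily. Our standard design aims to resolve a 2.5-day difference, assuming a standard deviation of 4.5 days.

These females make no sperm, so the allowance used for selfing hermaphrodites, about one loss in ten, is far too small. Expect vulval rupture in more than half of the unmated group and fatal internal hatching in about half of the mated group.

1. **Set the target in deaths.** Use 16 × (standard deviation / difference)² for 80% power at two-sided 5% significance. Our design needs about 52 age-related deaths per group. Excluded animals do not count toward this target.

2. **Convert deaths to starting animals.** Divide by 0.40–0.45, the default share dying of old age, to get 116–130 per group. For caution, divide by 0.33 to get 158. This step matters most, because an ordinary cohort delivers only about half the required deaths.

3. **Check the rates locally.** Results differ from lab to lab. Unless you already have your own figures, follow about 30 females per condition, side by side, until all are dead. Revise each group separately and keep a margin, since so few animals give only approximate rates.

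4. **Add animals for unsuccessful pairings.** Divide the mated group's size by the proportion of pairings that yield offspring. The retention figure does not cover this loss.

5. **Fix the exclusions before scoring.** Define rupture as extrusion of the intestine through the vulva, so that everyone scores it alike.

6. **Log the day and cause of each loss.** Tabulate these by group, because matching totals can conceal quite different causes.

7. **Analyse the data twice.** First report lifespan among animals that escaped rupture and internal hatching, and state that restriction. Then compare the groups with both events counted as deaths. Extra animals restore power but leave selection bias in place.

Reserve space for 130 females per group plus spare pairings, and confirm that number from local rates before starting.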